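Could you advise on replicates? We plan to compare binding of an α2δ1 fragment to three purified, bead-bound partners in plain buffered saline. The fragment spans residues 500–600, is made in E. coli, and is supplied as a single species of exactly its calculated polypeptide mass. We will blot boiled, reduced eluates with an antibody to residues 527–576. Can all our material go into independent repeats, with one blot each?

Comparing partners through a lone epitope always makes me check whether it could be hidden more in some samples than in others. In fixed brain, astrocytes expressing the reporter GFP can look almost negative, probably because fixation conceals antibody sites. With native α2δ1, your antibody can see the NR2A-bound pool and overlook others, possibly because of their sugars, which is why tissue pull-downs need N-terminal α2 and δ1 probes.

That requires different forms for the partners to choose among. Your fragment is one unmodified species, and boiling in sample buffer removes its partners, so every lane presents the same epitope.

Go ahead with independent repeats and your one antibody, using the usual input and control-bead lanes and unsaturated exposures.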